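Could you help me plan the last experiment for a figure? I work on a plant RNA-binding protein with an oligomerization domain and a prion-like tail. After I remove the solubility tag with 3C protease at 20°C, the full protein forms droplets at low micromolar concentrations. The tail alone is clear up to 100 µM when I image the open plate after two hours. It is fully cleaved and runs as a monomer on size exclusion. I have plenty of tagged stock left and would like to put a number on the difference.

The most useful change is to let both proteins incubate for at least 12 hours and compare them at the same age. An isolated prion-like domain can look clear for 10–12 hours after digestion and still go on to form droplets. It can run as a monomer for much of that time, too. For now, write "no droplets at two hours; threshold undetermined." Even "above 100 µM" goes beyond your data.

Your open plate will have lost water, so start afresh.

1. Concentrate the tail before removing its tag. Aim for a series reaching 300 µM or higher, since weak constructs may need hundreds of micromolar. Dilute the full protein across its own range in the same buffer.
2. Add 3C late in the day, seal the chambers at once, and leave them at a steady 20°C. Run parallel digests on a gel to check cleavage.
3. Image both series the next morning, once 12 hours or more have passed. You can take evening pictures to follow the kinetics, but keep them out of the threshold comparison.
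4. Return at 24 hours. If more dilute wells have turned positive, keep going and move the comparison time later for both proteins. Look closely at the shapes, because fibrils and irregular clumps do not count as droplets.
5. Give each result as a range from the highest clear concentration to the lowest containing droplets. Put the buffer, temperature and incubation time in the legend, and base any fold difference on those ranges.

Label the values as apparent thresholds unless you also establish equilibrium. One way is to spin down the droplets and show that the supernatant concentration holds steady over time and across total protein concentrations.

The evidence for this timing comes from a single construct family, and slow nucleation is only the probable explanation. Your tail may be faster or slower, which is why the second imaging session is worth booking.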